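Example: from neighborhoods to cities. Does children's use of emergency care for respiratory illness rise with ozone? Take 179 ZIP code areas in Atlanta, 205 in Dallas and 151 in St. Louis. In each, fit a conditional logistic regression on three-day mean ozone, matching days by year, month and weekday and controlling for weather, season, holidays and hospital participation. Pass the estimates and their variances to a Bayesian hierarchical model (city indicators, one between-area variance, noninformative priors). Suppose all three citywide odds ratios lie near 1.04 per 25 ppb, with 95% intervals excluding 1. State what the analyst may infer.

A child playing outside inhales ozone, which reacts almost immediately with the airway lining. Inflammation builds over hours, and symptoms may prompt an emergency visit that night or over the next two days. The ozone is gone by then, but the three-day mean covers the relevant exposure. Time indoors makes ambient ozone an imperfect measure of dose, which is more likely to weaken an association than to create one.

On matched days, the same child has essentially the same home, susceptibility and weekly routine, while weather is adjusted for. Pollen or other pollutants could still contribute if they track ozone after those adjustments, which limits causal attribution without negating the association. Nor does pooling manufacture the agreement between cities. They share a between-area variance, but each has its own mean, and noisy small areas receive little weight.

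The analyst may infer that higher short-term ambient ozone is associated with more pediatric respiratory emergency visits in each of the three cities, by about 4% per 25 ppb of three-day mean ozone, after the stated adjustments. This is a citywide average, consistent with a harmful effect of ozone, and need not hold equally in every neighborhood.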